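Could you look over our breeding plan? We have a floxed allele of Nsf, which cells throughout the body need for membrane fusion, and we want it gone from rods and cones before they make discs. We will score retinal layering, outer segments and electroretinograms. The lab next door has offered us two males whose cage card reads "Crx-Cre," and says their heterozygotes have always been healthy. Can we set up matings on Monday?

First find out which construct those males carry, and proceed only with the 219-kb BAC-Crx-Cre. The 12-kb promoter transgene would also remove Nsf from the retinal pigment epithelium (RPE) and parts of the brain. Deleting an essential gene with that line can bring retinal whorls, stunting, malocclusion and early death. The BAC line can leave layers and growth intact while still revealing a block in outer segment formation.

Healthy heterozygotes offer no reassurance, because one working allele can conceal unwanted deletion. Nor will electroretinograms warn you, as responses may collapse with either driver.

Once you have the right mice, use a tdTomato reporter to verify labeled photoreceptors and unlabeled RPE, and look at bipolar cells too. Breed Cre-positive flox/+ to flox/flox, and confirm NSF loss on sections. Do histology and electron microscopy on postnatal day 9, record near day 15, and section again near day 17, before degeneration erases the evidence. This advice extrapolates from a single gene pair, so weigh your pups and inspect their teeth as well.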